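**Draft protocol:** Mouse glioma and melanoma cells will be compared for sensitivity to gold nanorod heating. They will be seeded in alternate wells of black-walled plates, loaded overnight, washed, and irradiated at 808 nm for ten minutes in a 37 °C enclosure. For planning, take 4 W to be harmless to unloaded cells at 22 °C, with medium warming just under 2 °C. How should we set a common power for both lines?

**Comments:** Light spilling between samples is a common objection, which the black walls and spacing answer. More consequential is that the planning figures describe a cooler system than the one you will run. Surviving a heat load from a low baseline says little about surviving it from a high one, and a thermometer in the bulk need not report the temperature where injury occurs.

Arithmetic puts these wells at a comfortable 39 °C, but the monolayer probably gets hotter, with damage starting around 41–45 °C. A power justified that way could harm both lines unequally, and a difference in laser tolerance would pass for a difference in nanorod sensitivity.

Assume that 4 W is damaging at 37 °C. The usable power can drop by a factor of three to five, though evidence for the exact range is thin, so find it directly:

1. Prepare unloaded cells of each line with the final plate, volume and enclosure.
2. Irradiate for ten minutes at 0, 0.4, 0.8, 1.2, 1.6 and 2 W.
3. At 24 hours, divide blank-corrected metabolic signal by that of equally warmed, unirradiated wells. Count cells as well as staining them, since numbers can fall without visible deaths.
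4. Adopt a power below the first decline in the more sensitive line, requiring at least 90% viability across three experiments.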